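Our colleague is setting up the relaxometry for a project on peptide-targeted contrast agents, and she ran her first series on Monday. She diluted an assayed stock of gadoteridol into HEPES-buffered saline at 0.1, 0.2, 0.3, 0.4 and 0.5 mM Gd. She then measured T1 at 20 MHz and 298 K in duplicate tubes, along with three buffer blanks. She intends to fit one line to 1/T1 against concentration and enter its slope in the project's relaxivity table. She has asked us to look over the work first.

Her plan is sound. A single slope becomes misleading when relaxivity changes with concentration. That can happen with peptide conjugates, because the peptides may associate, tumble more slowly and relax water more effectively in the stronger samples. Such compounds need a wide dilution series with r1 calculated for each tube.

These tubes, however, contain gadoteridol. It is a small, highly soluble chelate with no peptide attached, and it does not appreciably associate in buffer at these concentrations. She can finish with the data she has.

1. She should express each T1 in seconds and take its reciprocal, keeping the duplicates and blanks as separate points.
2. She should calculate each concentration, c, in mM Gd from the stock assay, since an error in that assay passes directly into the slope.
3. She should fit 1/T1 = intercept + r1 × c by ordinary least squares. The slope is the relaxivity in mM⁻¹ s⁻¹.
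4. She should confirm that the intercept agrees with the measured buffer rate and that the residuals scatter evenly. A stray point would call for a look at the pipetting or at whether that tube had reached temperature.
5. She should enter the slope with its uncertainty, the buffer, the field and the temperature. Gadoteridol contains one Gd ion, so the values per ion and per molecule are identical.

There is no reason to extend this series or to attach a concentration to the result. One number describes this compound under these conditions, and it can go into the table once the routine checks are done.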